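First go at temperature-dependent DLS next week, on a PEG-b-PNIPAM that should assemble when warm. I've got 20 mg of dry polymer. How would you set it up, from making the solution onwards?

Dissolve 5 mg in 5 mL of ultrapure water and leave it in the fridge overnight, since PNIPAM dissolves best cold. Use buffer if your application needs it, but expect salt to lower the transition. While it is still cold, pass it through a 0.2 µm PES filter, discard the first few drops and put about 1 mL in a dust-free, capped cuvette. Filtering warm can remove the assemblies.

Measure from 20 to 50 °C in 2 °C steps, with five minutes' equilibration and three readings each, and book about four hours. Use automatic attenuation and check that the software updates viscosity with temperature. Finish back at 20 °C to test reversibility, and look for bubbles if readings turn erratic.

Plot count rate, size and PDI against temperature. Cold chains should be around 5–15 nm and scatter weakly, so noisy data or a stray large peak there is common. Assembly should appear as a sharp rise in count rate around 32–38 °C, typically giving particles of tens to a couple of hundred nanometres. If it turns milky, repeat at 0.2 mg/mL.

Heating rate affects the size, so also put a fresh cold aliquot straight into the holder at 50 °C. This often gives smaller, more uniform particles than the slow ramp. In PBS or saline, read promptly and again later, as the PEG may not fully prevent aggregation. Report each warm size with its heating rate, medium and time since heating.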